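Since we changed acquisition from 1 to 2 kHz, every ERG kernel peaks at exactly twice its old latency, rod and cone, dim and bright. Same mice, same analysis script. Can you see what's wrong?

Your script is almost certainly still assuming 1 kHz, so it counts each 0.5 ms sample as 1 ms. A peak at 40 ms now falls 80 samples in and gets plotted at 80 ms.

Look for a hard-coded rate, or sample indices used as milliseconds. Read the rate from each file and use t_ms = 1000*(0:N-1)/fs, minus any pretrigger time. To confirm, check whether a recording of known duration appears twice as long. If the script already reads the header, check that it really says 2000.

Rerun the new files rather than just halving the latencies, because filters designed for 1 kHz now have doubled cutoffs, and windows defined in samples cover half the time. Your raw recordings should be fine.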